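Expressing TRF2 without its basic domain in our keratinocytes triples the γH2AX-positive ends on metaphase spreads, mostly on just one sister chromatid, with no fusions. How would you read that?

I'd read it as t-loops being lost or cleaved during or after replication, possibly in mitosis itself. Damage on one sister suggests an event after the telomere was copied, since damage inherited from G1 usually marks both. The basic domain protects the junction at the base of the t-loop, while the rest of TRF2 still blocks end joining, so the lack of fusions fits.

The likeliest cause is t-loop excision. Compare telomere FISH intensity between each γH2AX-positive chromatid and its sister in about 30 spreads per line, counting signal-free ends too. A weaker or missing signal on the damaged sister points to deletion. Confirm by looking for t-circles on a 2D gel or by phi29 amplification, and for rescue by XRCC3 or SLX4 knockdown. CO-FISH should show whether you have the typical leading-strand bias.

If the sisters are equally bright, the loop has more probably opened without being cut, exposing the end to ATM. Those foci should fall with an ATM inhibitor, such as 10 µM KU-55933, with no loss of telomeric DNA. Split or smeared signals, with telomeric RPA in S phase, would instead suggest fork trouble.

Keep colcemid to 30 to 60 minutes and include a drug-free sample, because mitotic arrest can itself deprotect telomeres. That normally takes about four hours, but some basic-domain substitutions seem to shorten the lag, and your deletion might too. So also score untreated interphase nuclei, including G2 cells, with TRF2 knockdown as a positive control. Normal counts there would suggest the foci arise in mitosis.

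Also compare with full-length TRF2 at matched expression and passage, since excess TRF2 can stall telomeric forks and ageing keratinocytes accumulate these foci anyway. Harvest within a few days of expression, before the worst affected cells arrest and vanish from your spreads.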